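Whenever a measurement takes a group for an individual, the individuals seem fewer or bigger than they are.

I met this first in reading about neural coding. Researchers sort neurons' responses into clusters and ask which set of task variables matches best. The winning set tends to be too small, probably in part because correlated variables produce clusters that run together.

Then it turned up in particle sizing. Purified gene delivery vectors clump in neutral buffer, probably by their surface sugars, and light scattering reports something several times a particle's width. The mechanisms differ, but both methods overlook a boundary.

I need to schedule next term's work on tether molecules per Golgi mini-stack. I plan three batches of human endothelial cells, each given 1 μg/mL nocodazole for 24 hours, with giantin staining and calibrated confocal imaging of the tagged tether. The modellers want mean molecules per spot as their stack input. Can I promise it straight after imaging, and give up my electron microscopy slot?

My spots could be the merged clusters or the clumps, and my stacks the hidden members. The modellers would then build every stack with too many tethers. Serum can disperse those vectors, but I know of no proven equivalent for stacks in endothelial cells, so I need time to count them within spots.

Around half of these objects can be dimers, giving a 1.5-fold excess. Since labs report different things, I'll keep the slot and move it early, to check pairing and the expected 0.6 μm stack length. Then I'll deconvolve, divide each object's length by my measured unit, and round to at least one. Only afterwards will I send summed molecules over summed stacks, with each batch's dimer fraction.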